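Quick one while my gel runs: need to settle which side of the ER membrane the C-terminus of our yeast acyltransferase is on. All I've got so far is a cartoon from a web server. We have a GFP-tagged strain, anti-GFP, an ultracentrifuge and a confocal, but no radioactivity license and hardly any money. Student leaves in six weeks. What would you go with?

I'd do proteinase K protection on microsomes, read out with anti-GFP. Provided your GFP is C-terminal and the fusion is functional, it should take about two weeks.

1. Spheroplast about 50 OD units of log-phase cells and Dounce gently in buffer with 250 mM sorbitol, without protease inhibitors.
2. Clear at 1,000 g for 5 minutes, pellet membranes at 100,000 g for 30 minutes, and resuspend gently. Use them fresh.
3. Split into untreated, proteinase K (start at 100 µg/ml), and proteinase K plus 1% Triton X-100. Leave for 30 minutes on ice.
4. Stop with 5 mM PMSF, TCA precipitate, and heat in sample buffer at 50 °C to limit aggregation.
5. Blot for GFP and a luminal control such as Kar2, which should survive unless Triton is present. Borrow the antibody or a GFP-HDEL strain.

A luminal C-terminus gives a protected fragment of GFP plus the last membrane segment. A cytosolic one is clipped without detergent. Folded GFP resists proteinase K, so a 27 kDa band alone doesn't prove protection. Spin again after digestion, because cytosolic GFP is released into the supernatant while luminal GFP pellets.

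If that's ambiguous, append a glycosylation reporter such as Suc2 and look for an Endo H shift, which indicates a luminal location. Order those primers now so the student has time for both.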